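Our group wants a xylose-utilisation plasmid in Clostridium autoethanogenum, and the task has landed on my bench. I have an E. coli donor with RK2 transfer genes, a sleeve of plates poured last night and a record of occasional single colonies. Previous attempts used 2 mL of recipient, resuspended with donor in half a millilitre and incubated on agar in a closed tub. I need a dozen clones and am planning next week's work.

Those matings combined few cells with plenty of water, which probably kept the partners apart. Repeating them would waste the week. I will dry the plates unsealed at 37 °C for two days and make them anaerobic. Then I will spread the pellets from 40 mL of each young culture in roughly 100 µL total, leaving out the tub so everything dries completely overnight in the chamber. I am borrowing from limited experience with C. ljungdahlii, so I will put equal cells on fresh agar too and compare transconjugants per recipient.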